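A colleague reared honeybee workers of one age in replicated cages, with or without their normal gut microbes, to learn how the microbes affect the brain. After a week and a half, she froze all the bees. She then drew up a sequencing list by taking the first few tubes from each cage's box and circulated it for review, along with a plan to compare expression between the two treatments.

Samples like these come from cages in which workers mature at different rates, becoming nurse-like or forager-like by day 8 even in darkness. That difference can involve about tenfold more brain genes than the microbes do, so her comparison may largely reflect which tubes she picked.

The list should wait. She should profile each bee's cuticular hydrocarbons, assign states against nurses and foragers from the source hives, and confirm that forager-like bees average lower weights and smaller hypopharyngeal glands. She can then select equal state mixtures per treatment. Should treatment alter state frequencies, she should select randomly and report results with and without state adjustment.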